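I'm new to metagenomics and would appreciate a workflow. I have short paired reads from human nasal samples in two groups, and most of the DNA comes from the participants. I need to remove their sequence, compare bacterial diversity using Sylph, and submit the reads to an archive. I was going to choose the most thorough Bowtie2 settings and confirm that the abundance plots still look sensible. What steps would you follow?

Above all, measure how your filter changes the species count. Very-sensitive-local alignment with unpaired mates can reduce Sylph richness by around two-thirds, even after an earlier default cleanup. Your plots would hide this because mostly rare species disappear. Small Bray-Curtis changes and negligible losses in viral simulations are no safeguard either.

1. Store the starting reads with restricted access so that you can reprocess them.
2. Create two versions against T2T-CHM13. Use Bowtie2's default end-to-end mode for the first and `--very-sensitive-local` with mates aligned independently for the second. Keep a pair only if both reads pass.
3. Apply the same Sylph database and parameters to each. Work out 1 − (sensitive count / default count) for every sample. Examine Shannon diversity, which may fall, and evenness, which may rise.
4. Find the consistently depleted species using a model with filter as a fixed effect and sample as a random effect.
5. Compare estimated average nucleotide identity for species found in both versions. A fall under strict filtering hints that bacterial reads were taken, and a rise hints that human interference was cleared. This is only a heuristic. Look at several species, as limited evidence suggests low-GC genomes suffer more.
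6. When a lost species matters, map the rejected reads to its genome and the human genome. Full-length hits across the bacterium favour real loss. Stronger human hits favour an artefact.
7. Test your group difference within each version and publish both results, since neither count is known to be right. Reprocess any public comparison data to match.
8. Archive the sensitive T2T-CHM13 version. Default GRCh38 filtering can leave enough human sequence to reveal sex. Finding nothing on a rerun with the same settings and reference is circular and does not prove anonymity.

The two-thirds figure is a planning estimate for nasal data with Sylph. It may not carry over to stool, long reads or other profilers.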